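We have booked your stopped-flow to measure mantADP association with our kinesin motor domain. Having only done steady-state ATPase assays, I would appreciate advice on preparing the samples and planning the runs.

Put most of your preparation into the motor's nucleotide state. Kinesins usually purify with ADP bound, and unless you remove it, you will mostly measure its slow release.

1. Bring 1 to 2 mg of protein and 100 mL of filtered, degassed buffer. Try 25 mM PIPES at pH 6.9, 50 mM KCl, 2 mM MgCl2, 1 mM EGTA and 1 mM DTT in both syringes.

2. Rehearse stripping beforehand. Add EDTA a few millimolar above the magnesium, leave for about 15 minutes, desalt into magnesium-free buffer, then restore magnesium. Apyrase is an alternative, but leftover enzyme also degrades mantADP.

3. Strip fresh on the day, keep the protein cold and spin before loading, because empty motors aggregate readily. Including 10% sucrose in both solutions can help.

4. Start with 0.2 µM motor and six mantADP concentrations from 2 to 20 µM after mixing, so load twice those concentrations. Allow about 1 mL per syringe per condition, and check the mantADP stock at 355 nm (5,700 per molar per centimetre).

5. Work at 20 or 25 °C, exciting at 355 nm with a 400 nm long-pass emission filter. If background is high, try energy transfer from the protein by exciting at 280 nm.

6. Discard the priming shots, then record for 60 seconds on a logarithmic time base to find all the phases. Shorten to about ten half-lives and average five shots. Include mantADP against buffer, and repeat your first condition last to check for protein decay.

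7. Fit exponentials and plot observed rate against concentration. The slope gives the on-rate, typically around a few per micromolar per second. A slow, concentration-independent phase suggests leftover ADP.

8. Measure the off-rate by mixing mantADP-loaded motor with 1 mM ADP, since the plot's intercept is usually too uncertain.

If your motor will not survive stripping, bind it to excess taxol-stabilised microtubules to release its ADP, bearing in mind that you will then measure association with the microtubule-bound state.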